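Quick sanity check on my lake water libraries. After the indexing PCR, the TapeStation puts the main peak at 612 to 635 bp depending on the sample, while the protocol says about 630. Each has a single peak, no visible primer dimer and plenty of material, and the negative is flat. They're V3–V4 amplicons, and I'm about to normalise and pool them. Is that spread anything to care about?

No, that spread is fine, so go ahead and pool. V3–V4 length naturally differs by about 25 bp between bacterial groups, so the peak shifts with whichever taxa dominate each sample. Your range is also within the TapeStation's sizing accuracy of roughly 10%. Single peaks, no dimer and a flat negative are just what you want.

Use one size, 625 or 630 bp, for every library, since the resulting molarity error is at most about 3%. Take concentrations from a fluorometric assay such as Qubit. At this size, 1 ng/µL is about 2.4 nM, so the usual 4 nM target is about 1.7 ng/µL. Dilute each library in 10 mM Tris at pH 8.5 and combine 5 µL of each. If they're very concentrated, use an intermediate dilution to avoid pipetting less than 2 µL, which would affect read balance more than the size differences will.

Include the negative even though it's flat, adding the same 5 µL undiluted, because sequencing can reveal contaminants that the TapeStation can't see. Then measure the finished pool once more before loading, and add PhiX at your facility's usual level for amplicons, commonly 10 to 20% on a MiSeq.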